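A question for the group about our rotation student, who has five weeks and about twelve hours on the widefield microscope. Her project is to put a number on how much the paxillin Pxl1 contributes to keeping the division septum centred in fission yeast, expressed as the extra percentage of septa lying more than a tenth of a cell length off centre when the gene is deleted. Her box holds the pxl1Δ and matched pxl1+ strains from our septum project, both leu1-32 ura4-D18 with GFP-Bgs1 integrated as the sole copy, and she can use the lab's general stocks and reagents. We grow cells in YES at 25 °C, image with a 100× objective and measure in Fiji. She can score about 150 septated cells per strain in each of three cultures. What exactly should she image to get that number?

The obvious plan is to image the two strains in her box and subtract their percentages of off-centre septa. Sampling is adequate, since 450 cells per strain gives a 95% counting margin of at most about seven percentage points on the difference, before variation between cultures. Resolution is ample, because a tenth of a typical 14 µm dividing cell is 1.4 µm. The shared auxotrophies should matter little in YES, and expressing displacement as a fraction of length allows for differences in cell size.

The shared GFP-Bgs1 looks equally harmless, but subtraction cancels it only if the tag has the same effect with and without Pxl1. Bgs1 builds the primary septum and cooperates with Pxl1 in holding the contractile ring in place. A slightly impaired fusion could therefore be tolerated in pxl1+ cells yet let rings slide when Pxl1 is missing, and there is no untagged copy to compensate. The control would look normal, the replicates would agree, and the number would partly describe an interaction with the tag. This is only a risk, but neither strain in her box can test it, and even adding an untagged wild type would not. The informative comparison is pxl1Δ with and without the tag.

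She does not need GFP to locate a septum, since calcofluor shows it directly. If the general stocks lack an untagged deletion, a cross to an untagged strain should yield one in two to three weeks, with PCR confirming the deletion, native bgs1+ and absence of the fusion. Four strains in triplicate leave about an hour of microscope time per culture, which should suffice for still images.

She should image calcofluor-stained, untagged pxl1Δ and matched pxl1+ cells, with the two tagged strains stained and imaged alongside, all growing exponentially in YES at 25 °C. For each of three cultures per strain, she should score about 150 septated cells, using transmitted light to locate the tips. Her number is the untagged pxl1Δ percentage minus the untagged pxl1+ percentage, while the tagged pair shows whether the fusion alters it. Confidence in this design is high, although the tag may prove innocent.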